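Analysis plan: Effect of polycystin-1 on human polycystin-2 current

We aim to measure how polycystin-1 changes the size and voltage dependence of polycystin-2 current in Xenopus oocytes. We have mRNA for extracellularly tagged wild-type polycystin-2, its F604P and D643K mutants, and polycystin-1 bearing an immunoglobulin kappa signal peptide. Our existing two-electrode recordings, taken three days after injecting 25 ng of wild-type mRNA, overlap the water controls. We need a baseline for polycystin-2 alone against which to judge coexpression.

The primary comparison will use wild type at 90 ng on day 7. Raising the dose alone would fall short, because even 90 ng appears silent at days 3–5. F604P will not supply the baseline, since this polycystin-1 construct reduces its inward current while roughly doubling wild-type current.

1. **Injection.** We will deliver 50 nL at 1.8 µg/µL, holding the polycystin-2 dose constant in coexpression groups and injecting spares to cover a week's losses.
2. **Culture.** Oocytes will stay in ND96 with antibiotic at 16–18 °C, a conventional choice not specifically validated here.
3. **Calibration.** The schedule comes from a single laboratory that shook its oocytes continuously. Our first batch will therefore cover 30, 60, 90 and 120 ng on days 5 and 7. We will adopt a condition in which healthy cells clearly exceed age-matched water controls.
4. **Recording.** The bath will be buffered 100 mM NaCl without added calcium, which reduces the current. From −50 mV, we will apply 400 ms steps from −100 to +100 mV in 20 mV increments and measure at each step's end.
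5. **Identity.** Aging oocytes can develop leak, so our decisive test will be D643K. It should suppress the current when co-injected 1:1 and leave background unchanged alone. Scaled control curves should diverge from polycystin-2 curves above about +25 mV, and 100 mM KCl should enlarge inward current and straighten the curve.
6. **Selectivity.** Reversal potentials should give the order K⁺ > Na⁺ > Ca²⁺ > NMDG⁺. We will add 10 µM T16A(inh)-A01 to partly block calcium-activated chloride current.
7. **Comparison.** We will compare background-subtracted current, rectification and unpermeabilized surface staining with and without polycystin-1.

Our conclusions will concern overexpressed channels and will not establish their behavior in cilia or endoplasmic reticulum.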